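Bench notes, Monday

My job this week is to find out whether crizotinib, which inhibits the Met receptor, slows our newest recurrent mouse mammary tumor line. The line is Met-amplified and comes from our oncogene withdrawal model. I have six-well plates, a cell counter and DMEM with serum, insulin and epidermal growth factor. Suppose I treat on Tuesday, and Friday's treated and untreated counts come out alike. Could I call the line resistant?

I couldn't unless I knew that the untreated cells had grown. There is a Met-amplified line from a recurrent mouse mammary tumor that won't proliferate in this sort of medium until it gets hepatocyte growth factor (HGF), Met's ligand. Crizotinib then suppresses its growth. If mine has that requirement, I would be comparing two idle cultures. Experience varies among labs, so I'll let my own wells settle it.

On Tuesday I'll rinse off any HGF, plate replicates and get a starting count. I need four sets: solvent, 500 nM crizotinib, 250 ng/mL HGF with solvent, and HGF with crizotinib. On Friday I'll turn the counts into doublings using log2(Friday count/Tuesday count).

I'll look at the solvent sets first. If neither has grown, I have a culture problem to solve. If they have grown equally, I can skip HGF from then on. If HGF just gives them a lift, I'll carry both media through the drug tests. If they grow only with HGF, it stays in the bottle, and my answer comes from comparing the two HGF sets.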